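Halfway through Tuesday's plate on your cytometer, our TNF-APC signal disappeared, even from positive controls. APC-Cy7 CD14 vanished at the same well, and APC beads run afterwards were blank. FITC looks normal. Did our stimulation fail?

Almost certainly not. This looks like a failure of the red laser or its detection path. APC and APC-Cy7 both use that laser, and neither CD14 staining nor the beads depend on your stimulation. FITC uses the blue laser, so it would be spared.

Here is the order I'd work through:

1. Have the red laser checked first. Confirm that it's enabled and emitting according to the instrument status, then restart, allow warm-up and run QC beads. If all red channels remain blank, it probably needs an engineer.
2. If the laser is on, check its delay. A bubble or partial clog can shift the timing and lose red signals while blue looks normal. Check the sheath tank and filter, prime, clean and rerun QC to reset the delay.
3. If that doesn't restore it, have the alignment and red detector connections checked.

Plot APC against time across the affected wells to find the failure point. Earlier wells should be usable if their signal and controls are stable, but treat later TNF and CD14 values as missing, not negative.

Keep any remaining cells at 4 °C in the dark. If fixed, they can often be reread within a few days, here once QC passes or on another cytometer with fresh compensation controls. Read a positive control first and check CD14, since APC-Cy7 degrades with storage in fixative. You only need to repeat the stimulation if no usable cells remain.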